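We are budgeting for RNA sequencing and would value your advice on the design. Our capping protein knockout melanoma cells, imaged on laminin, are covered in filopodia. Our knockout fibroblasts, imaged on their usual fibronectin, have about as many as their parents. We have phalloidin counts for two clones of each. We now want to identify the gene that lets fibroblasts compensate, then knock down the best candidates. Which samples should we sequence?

Hold the sequencing until you know that the fibroblasts really fail to respond. Your comparison changes the coating along with the cell type, and fibronectin can conceal this very phenotype. Knockout fibroblasts build extra stress fibers and adhesions on it, but can bristle with filopodia on surfaces they hold loosely. Sequencing would return many differences between the cell types even if no compensating gene existed.

Start with three sets of coverslips. Leave one uncoated, treat one for 30 minutes with 0.01% poly-L-lysine followed by water washes, and coat one for an hour with fibronectin at 20 µg/mL. The first two are the deciding conditions. Every set needs sparse cultures of the parental fibroblasts and both clones, with serum unchanged because its proteins stick to glass.

Inspect them at 3, 6 and 18 hours, and choose the earliest point with all lines attached and parental spreading stable. Adjust this schedule and the poly-L-lysine treatment if necessary, as both are only first guesses.

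Fix for 20 minutes in prewarmed 4% paraformaldehyde, taking care not to wash off the knockouts. Label with phalloidin and anti-vinculin, acquire confocal stacks below saturation, and project them so that lifted filopodia are included. Score the number per cell and the distance from cell edge to tip. Compute knockout minus parental for each coating, then set those differences side by side. On the weak surfaces, record movies to verify that the structures extend and are not retraction fibers.

Let that result direct the budget. If extra filopodia emerge on glass or poly-L-lysine, while fibronectin gives dense stress fibers and large vinculin patches, your question becomes how adhesion suppresses them. Membrane tension is one proposed, unproven answer. If no surface reveals an excess, a search for intrinsic differences is better justified. In that case, compare parental and knockout cells of both types on a shared substrate, and state which one you used.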